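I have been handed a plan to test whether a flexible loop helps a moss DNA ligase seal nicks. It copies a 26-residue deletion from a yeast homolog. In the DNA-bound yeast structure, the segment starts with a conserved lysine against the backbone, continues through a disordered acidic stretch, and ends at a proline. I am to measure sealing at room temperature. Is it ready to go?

Somebody else's boundaries are being treated as though they enclosed exactly one function. If they enclose two, both disappear, and the one named in the plan gets the credit. I remember that a YAP mutant meant to lose its partner TEAD also associates poorly with a second partner, SRF, so TEAD can look essential where it isn't.

My TEAD is the disordered stretch, and my SRF might be that lysine. If it positions the DNA, poor sealing would make me overrate the stretch.

A published loop deletion really can owe its phenotype to one hinge residue. In fish DNA polymerase θ, the loop 2 deletion removes a primer-binding arginine, and restoring just that residue rescues hairpin extension. I don't know that my ligase behaves this way, so I will expand the plan. I will delete only the disordered interior, pair the copied deletion with a lysine add-back, and change the lysine to alanine in the intact ligase. After a thousandfold titration of each, active interior and add-back constructs with an impaired point mutant would tell me to credit the lysine.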